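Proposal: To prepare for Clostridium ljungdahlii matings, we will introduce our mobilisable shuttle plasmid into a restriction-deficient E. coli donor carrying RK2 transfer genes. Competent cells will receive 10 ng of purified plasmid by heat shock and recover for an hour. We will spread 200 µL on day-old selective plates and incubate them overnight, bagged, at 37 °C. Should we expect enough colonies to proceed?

Review: Destruction of the incoming DNA would be a natural concern, but this host is restriction-deficient.

Fresh agar and a bag also catch the eye in a project involving RK2. When DNA must pass directly between cells, retained water can lower the yield, probably because the partners are not held together. Matings from E. coli into C. ljungdahlii suffer in this way, and call for dried plates and about 100 µL of dense cells.

That problem requires a transfer between cells on the plate, however. In this step purified DNA enters during heat shock, in the tube, and the agar only has to support growth afterwards. With ordinarily competent cells, expect many more colonies than you need. Use the day-old plates and the bag as written, and pick a well-separated colony next morning.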